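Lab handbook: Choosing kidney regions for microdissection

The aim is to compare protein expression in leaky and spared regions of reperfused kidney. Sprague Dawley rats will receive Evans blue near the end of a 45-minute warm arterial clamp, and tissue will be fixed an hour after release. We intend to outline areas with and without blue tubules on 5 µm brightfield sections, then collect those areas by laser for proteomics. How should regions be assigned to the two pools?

The pools depend on seeing leaked Evans blue in a thin fixed section, and brightfield does not show it there. Even a dark blue kidney will offer almost no blue tubules. Albumin-filled regions would enter the spared pool, undermining every later protein comparison. Draw the outlines from albumin immunostaining, which gives a workable map, although it has not been shown to outperform dye on matched sections.

1. Bisect and photograph each kidney alongside a dye-exposed nonischemic control. The dye is still useful for confirming gross leak.

2. Cut serial sections, alternating guide slides with collection slides. This keeps the map close to the sampled tissue and keeps staining reagents out of the proteomics.

3. Quench endogenous peroxidase on the guides, because hemoglobin in trapped blood develops diaminobenzidine (DAB) without any antibody.

4. Start with rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum overnight at 4 °C. Apply peroxidase-conjugated secondary at 1:400 for 50 minutes, DAB for five minutes and hematoxylin for one minute. Albumin will appear brown against recognizable anatomy.

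5. Run no-primary and DAB-only slides of injured tissue. Otherwise, a congested area could be collected as a leaky one.

6. When those controls are satisfactory, try scoring each zone by the percentage of tubules with brown lumens or diffuse cytoplasmic staining. Disregard light vascular staining and small absorption droplets, which healthy kidneys also have.

7. Select high-scoring and low-scoring areas within the same zone where possible. Comparing cortex with medulla would mix normal anatomical differences into the result. If albumin is everywhere, use the matching zone of the control kidney as the reference.

8. Label the pools albumin-rich and albumin-poor, since staining reveals neither when nor by what route the protein arrived.

Transfer these antibody-based outlines to the collection slides and cut from them.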